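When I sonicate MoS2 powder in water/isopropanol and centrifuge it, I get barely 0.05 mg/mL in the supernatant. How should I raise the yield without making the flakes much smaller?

Start with more powder and recycle the sediment, since both raise the amount recovered without the long sonication that shortens flakes. I would try these changes, in order:

- Use 20 to 30 mg/mL powder in about 30% isopropanol by volume. Sonicate for an hour, centrifuge and discard that first supernatant, which carries impurities and fines, then add fresh solvent.
- Sonicate for 2 to 4 hours in a bath, or 1 to 2 hours with a pulsed probe at 30 to 50% amplitude. Keep it below about 25 °C and covered, because evaporation changes the solvent ratio.
- Spin gently, at about 200 to 500 g for 30 minutes, and pipette off the top two thirds. Hard spins discard the large flakes you want.
- Re-exfoliate the sediment two or three times and pool the supernatants. To concentrate them, pellet at about 5,000 to 10,000 g and redisperse in less liquid.

Check the spin first by splitting one batch between your current speed and the gentler one. Compare extinction near 345 nm, and check thickness by AFM if it matters, as gentler spins also keep thicker flakes. A few tenths of a mg/mL is a reasonable target.

If that falls short, use about 2 mg/mL sodium cholate in water, provided surfactant residue is acceptable. NMP also works well, but is a reproductive toxicant and hard to remove.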